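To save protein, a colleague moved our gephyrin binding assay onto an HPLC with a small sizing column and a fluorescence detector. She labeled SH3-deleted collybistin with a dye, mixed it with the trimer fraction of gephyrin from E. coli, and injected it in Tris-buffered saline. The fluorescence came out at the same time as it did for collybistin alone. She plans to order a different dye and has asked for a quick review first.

This run cannot implicate the dye, because unlabeled collybistin would be expected to do the same. Deleting SH3 does not make it stay bound to isolated trimers during size exclusion, whatever the detector. The likely obstacle is that gephyrin's E domains dimerize poorly within trimers.

She should first recover the higher oligomers, at around 1.2 MDa, from her gephyrin purification. She should also dissolve Folch fraction I brain lipids in 1% dodecyl maltoside. She can then test oligomers and trimers, each with and without lipid, keeping proteins and lipid near 17 µM and making up the collybistin with unlabeled protein. Samples need half an hour on ice and a spin, and micelle runs need 0.01% detergent in the mobile phase.

Fluorescence should move into the void with either oligomers or lipid-treated trimers, and most strongly with oligomers plus lipid. Since lipid itself shifts collybistin, she needs a run without gephyrin and a gel confirming both proteins in the void. The dye becomes a suspect if unlabeled protein assembles under these conditions and labeled protein does not.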